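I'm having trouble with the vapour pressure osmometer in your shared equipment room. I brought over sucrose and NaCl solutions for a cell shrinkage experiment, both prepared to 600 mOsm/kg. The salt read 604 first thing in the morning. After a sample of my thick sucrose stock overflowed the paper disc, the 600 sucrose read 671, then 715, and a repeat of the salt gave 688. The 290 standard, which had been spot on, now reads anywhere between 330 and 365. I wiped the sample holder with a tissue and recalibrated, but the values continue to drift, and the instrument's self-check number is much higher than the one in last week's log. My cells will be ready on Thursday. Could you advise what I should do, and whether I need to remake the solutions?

The overflow has almost certainly contaminated the thermocouple, which wiping the holder and recalibrating won't fix. Don't remake your solutions yet. The salt read correctly beforehand, and the sucrose has no trustworthy reading.

Stop running samples and tell the instrument's manager today. Have the thermocouple head cleaned according to the manual, with repeated ultrapure water rinses to dissolve the sugar. Never wipe it, as the wire is extremely fragile.

Once it is dry and thermally equilibrated, confirm the self-check is back near last week's value, recalibrate with fresh 100, 290 and 1000 standards, and read both solutions in triplicate. Use the specified volume, usually 10 µL, and dilute thick stocks first.

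If two or three cleanings fail, request service and borrow a freezing point osmometer before Thursday. Keep your solutions capped and refrigerated meanwhile.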